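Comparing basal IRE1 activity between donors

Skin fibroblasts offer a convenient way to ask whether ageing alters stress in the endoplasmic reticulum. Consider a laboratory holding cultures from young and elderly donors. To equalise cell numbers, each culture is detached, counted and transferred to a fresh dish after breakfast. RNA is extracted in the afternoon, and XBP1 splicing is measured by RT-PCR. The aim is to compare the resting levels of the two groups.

A resting measurement requires rested cells. In mouse MC3T3-E1 cells, passaging alone produces substantial splicing that crests near 6 hours and disappears into baseline by 24. It follows attachment and spreading, and trypsin-free detachment does not prevent it. An afternoon harvest could thus mistake differences in spreading for differences in age. Plate every donor's cells at least a full day before extraction, keeping them subconfluent. Because the effect varies between cell types and is unestablished in these fibroblasts, confirm that their splicing matches that of dishes left undisturbed for about 48 hours.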